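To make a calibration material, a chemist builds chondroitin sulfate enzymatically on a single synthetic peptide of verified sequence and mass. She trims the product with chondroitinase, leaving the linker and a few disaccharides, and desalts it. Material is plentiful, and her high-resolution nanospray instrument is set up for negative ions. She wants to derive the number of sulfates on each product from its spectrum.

Begin with the unknowns. A glycopeptide's mass combines peptide, sugars and sulfates. If the peptide is unidentified, negative mode serves poorly because it yields little sequence. Gentle positive mode then provides both answers, since sulfate loss occurs mainly during fragmentation. Here the peptide is already known, so her usual negative mode is appropriate.

Removing z protons from a molecule of mass M gives m/z = M/z − 1.0073. Each monoisotopic peak therefore yields M = z × (m/z + 1.0073), with z read from the isotope spacing.

That mass comprises the peptide P, the unsaturated linker hexasaccharide, k further disaccharides and s sulfates:

M = P + 993.2809 + 379.1115k + 79.9568s.

Rearranging gives:

s = (M − P − 993.2809 − 379.1115k)/79.9568.

She should spray gently, subtract adducts and any known phosphate, and try successive values of k until a whole-number s fits within 10 ppm. Different charge states should agree. If softening the source leaves the distribution unchanged, that supports reading it as the product's real sulfation. No positive run is needed.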